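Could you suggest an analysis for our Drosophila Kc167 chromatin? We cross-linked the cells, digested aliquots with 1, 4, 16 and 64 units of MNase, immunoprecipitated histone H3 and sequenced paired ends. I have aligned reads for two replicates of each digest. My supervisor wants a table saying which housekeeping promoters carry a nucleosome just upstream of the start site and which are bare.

Start with fragments under 140 bp in the 1-unit digest. Even light digestion cuts fragile nucleosomes internally, so nucleosome-sized profiles miss them. Including all sizes will not help, because intact nucleosomes swamp the few short fragments and occupied promoters still look bare.

In each digest, select the short fragments first, then divide their coverage by that class's own total and multiply by a million. Look for 1-unit peaks within 200 bp upstream of start sites, inside the trough of the 140–200 bp profile. Record these as fragile nucleosomes if they fade toward 64 units.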